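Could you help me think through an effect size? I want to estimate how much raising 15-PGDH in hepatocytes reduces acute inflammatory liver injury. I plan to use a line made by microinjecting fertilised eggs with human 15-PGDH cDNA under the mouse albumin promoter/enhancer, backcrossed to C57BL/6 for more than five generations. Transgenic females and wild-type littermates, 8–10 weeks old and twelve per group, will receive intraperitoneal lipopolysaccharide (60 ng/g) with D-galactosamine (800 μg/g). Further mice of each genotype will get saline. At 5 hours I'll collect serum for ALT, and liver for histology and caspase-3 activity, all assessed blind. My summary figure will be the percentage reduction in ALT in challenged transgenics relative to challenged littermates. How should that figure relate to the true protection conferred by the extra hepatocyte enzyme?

Let's start with what galactosamine does besides sensitising the liver. It depletes hepatocyte UTP and suppresses transcription, including that of our transgene, so the extra enzyme could decline during the challenge. To erase protection, it would have to disappear very early. However, the protein is already present at injection, existing mRNA can still be translated, and the decisive TNF surge comes at roughly one to two hours. We might lose some late protection, but probably not the main effect.

Next we have the injected DNA, which integrates randomly and could disturb another gene. Littermates control for general background but not for that insertion. It would have to alter this particular injury pathway substantially, which is possible but less likely than an effect of the enzyme. A second founder line would settle it.

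Finally, injection and bleeding can release a little ALT. If baseline is roughly 40 U/L and challenged controls reach 2,000, a true 60% reduction reads as about 59%, and our saline groups let us correct that.

We should therefore expect the percentage to approximate the true protection at five hours in this model, without a large bias in either direction. Matching reductions in caspase-3 activity and histological damage would support that reading, although one time point cannot distinguish prevention from delay.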